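Kinase researchers tend to assume that a binding-pocket mutant which still folds has lost only binding. In an SH2 domain, however, the mutation can also disturb a surface that activates the enzyme. The fall in activity, possibly due to that disturbance, is all put down to the missing partner.

Users of marrow transplants face something similar. Irradiation is intended to clear blood-forming cells, but in mice lacking the enzyme iNOS it can also impair lymphocyte trapping in lymph nodes, possibly by affecting vessels. Low cell counts are then misread as weak proliferation. In both cases, an unmeasured side effect produces the very signal being sought.

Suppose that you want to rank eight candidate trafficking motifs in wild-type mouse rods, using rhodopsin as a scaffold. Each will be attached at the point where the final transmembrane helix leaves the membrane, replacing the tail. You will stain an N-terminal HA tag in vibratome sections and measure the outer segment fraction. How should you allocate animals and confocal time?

We would first ask whether making room for the motifs disables anything else. Removing the native sorting signal is your intended change, like emptying the pocket or clearing the marrow. The side effect is losing a lysine that probably secures the helix's cytoplasmic end. Without it, even rhodopsin's own motif fails to get the scaffold out of the endoplasmic reticulum (ER). All eight candidates could score near zero, and more animals would only make that misleading result more precise.

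Book a pilot first, because ER exit may require both the basic residue and a motif. Using rhodopsin's own motif, compare the bare scaffold, motif alone, lysine alone and both. Average within each animal, and include full-length, untargeted and ER-resident references. Expect the combination to put roughly a third of its signal in outer segments, which supports escape without proving specific targeting. Then build your candidates with the lysine restored, keep the lysine-only scaffold as their baseline, and set animal numbers from the pilot's variation.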